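"Stored for years at room temperature" is easily misread as "contains no RNA". Spiders kept that way in 95% ethanol can provide thousands of coding sequences, probably because dehydration preserves enough fragments to piece together.

"Extracted with alkali" similarly suggests DNA too thoroughly unpaired for library methods that need double strands. Some purified alkaline extracts of bacteria sequence well anyway, by an unexplained mechanism. Each time, presumed destruction leaves something readable.

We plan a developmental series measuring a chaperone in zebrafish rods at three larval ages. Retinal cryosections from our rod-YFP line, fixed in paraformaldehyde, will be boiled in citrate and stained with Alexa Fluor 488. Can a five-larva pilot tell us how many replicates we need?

This pilot presumes destruction too, and an abundant signal may remain readable. YFP faces boiling as those nucleic acids face storage or alkali. If it lasts, readings will be inflated, and we could size the study on reporter variation.

Rod YFP can survive retrieval that quenches GFP and account for all the green in rods. Results vary by lab, so before estimating replicates:

1. Image unstained sections of each age before and after retrieval, at the staining exposure.
2. Compare them with treated non-transgenic siblings.
3. Unless YFP drops to background, move the chaperone to far-red.
4. Run the pilot in the chosen channel, with same-line no-primary controls.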